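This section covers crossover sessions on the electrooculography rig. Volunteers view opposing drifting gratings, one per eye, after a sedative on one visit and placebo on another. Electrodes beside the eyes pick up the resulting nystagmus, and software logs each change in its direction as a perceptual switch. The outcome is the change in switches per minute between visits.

Rates read from nystagmus tend to be too high when switching is slow and too low when it is fast, even with reference correlations around 0.9. An uncorrected drug effect is probably an underestimate.

1. At both visits, record reported rivalry and physical reversals at several rates. The reversals supply a truth unaffected by drowsy button pressing.
2. Fit M = hT + f, where M is the logged rate and T the reference rate. The slope h reflects the share of switches caught, and f reflects steady false alarms.
3. Match events within about 1.5 seconds around the usual lag, discounting chance matches. Inspect the misses before changing filters, since compression need not involve short percepts.
4. Compare coefficients, blinks and signal loss across visits. Sedatives can alter eye movements, and unequal errors can also exaggerate an effect.
5. Divide the change by h if errors match. Otherwise, convert each condition using (M − f)/h.
6. Bootstrap volunteers through every stage to capture calibration uncertainty, and report raw and corrected effects.
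7. Verify the correction on held-out runs, because the pattern is documented for only one detector and may differ on this rig.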